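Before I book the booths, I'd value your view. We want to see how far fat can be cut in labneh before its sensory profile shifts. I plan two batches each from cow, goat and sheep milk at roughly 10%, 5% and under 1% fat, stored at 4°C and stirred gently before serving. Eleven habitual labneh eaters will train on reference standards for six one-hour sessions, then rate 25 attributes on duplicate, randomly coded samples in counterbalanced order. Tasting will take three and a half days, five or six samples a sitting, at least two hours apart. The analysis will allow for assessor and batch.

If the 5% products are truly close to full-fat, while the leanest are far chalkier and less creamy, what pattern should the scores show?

Your comparisons rely on assessors using the scales similarly across sittings, so I first considered inconsistent scoring. With training, duplicates and counterbalancing, that should mostly add noise without favouring any milk or fat level. It could blur a subtle difference between 5% and 10%, but would have to be enormous to hide a far chalkier product. Your 36 samples also fit comfortably into seven sittings.

The samples will differ slightly in age, too, as labneh slowly acidifies and loses whey. Over three and a half days at 4°C, with gentle stirring and balanced order, that should be small beside the effect of removing nearly all the fat.

I would book the booths. Within each milk, expect the 5% and 10% scores to sit close together, with the leanest clearly higher in chalkiness and lower in creaminess and probably smoothness. Those attributes should show a strong fat effect, driven mainly by the leanest products. Goaty or sheepy flavours may separate the milks and fade as fat falls. If the intervals around the 5% versus 10% differences are narrow, you can conclude that fat can be roughly halved with little sensory change, with the main shift lying somewhere between 5% and under 1%.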